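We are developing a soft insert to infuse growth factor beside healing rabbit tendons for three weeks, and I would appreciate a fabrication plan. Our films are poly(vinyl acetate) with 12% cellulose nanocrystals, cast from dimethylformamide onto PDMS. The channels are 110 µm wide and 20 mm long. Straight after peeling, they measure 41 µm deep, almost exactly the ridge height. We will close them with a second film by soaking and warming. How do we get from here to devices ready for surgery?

Your 41 µm was measured before the film met water or bonding heat. Simply cast grooves in this type of composite usually lose half to three quarters of their depth during sealing, and swelling does not restore it. The main remedy is to press the film before you peel it. Your width also needs to change.

1. Remake the mold with ridges about 50 µm wide. The wet modulus is only around 5 MPa, so adhesion can pin a broad roof to the floor. Even pressed channels can close in the body at 100 µm.
2. Cast the channel layer on that mold and the cover on a flat slab. Dry both under vacuum at 60 °C for one week.
3. Leaving each on its support, press between PTFE sheets at 90 °C for one hour. Pressure has not been standardized, so find the lowest at which test pieces withstand bonding. Accept slightly shallower grooves.
4. Let them cool, then demold. If a film is brittle, soften it with drops of water and afterward vacuum-dry it at 60 °C for 30 minutes.
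5. Immerse both layers overnight in deionized water at 20 °C. Align and bond them at 50 °C for 15 minutes.
6. Cut through bonded spares and measure the height h. Estimate the pressure from ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L is length, Q is flow rate and w is width. Height dominates, but the result is only approximate for a deformed opening.
7. Hold every device under water and inject air. Keep only those that bubble at the outlets and nowhere else.

These settings are for 15% nanocrystals, so confirm them on your 12% films. The safe width also depends on depth, cover thickness and wet stiffness, and experience in animals is limited. Check flow through a few pilot implants for the full three weeks before committing the batch.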